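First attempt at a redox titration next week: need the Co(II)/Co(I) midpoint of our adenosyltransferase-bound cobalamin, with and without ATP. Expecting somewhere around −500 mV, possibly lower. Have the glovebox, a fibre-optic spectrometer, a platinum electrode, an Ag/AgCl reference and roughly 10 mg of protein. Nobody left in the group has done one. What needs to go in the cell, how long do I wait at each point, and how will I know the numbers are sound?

Use about 2 mL of 30 µM cobalamin with enough protein to bind it all, in 50 mM HEPES pH 7.5 and 100 mM KCl, with or without 2 mM MgATP. Add about 10 µM each of methyl viologen and a lower-potential mediator such as triquat, and subtract their spectra.

Stir and titrate with titanium(III) citrate in 20 mV steps, since dithionite gives out near −500 mV. Wait until 388 nm is steady and drift is below 1 mV per minute, typically 10 to 20 minutes.

Sound data fit a one-electron Nernst curve and retrace within 15 mV on reoxidation with ferricyanide. Calibrate against methyl viologen (−446 mV versus SHE).

ATP will consume Co(I) by adenosylation, preventing equilibrium, so use an inactive variant or an analogue you've confirmed is unreactive.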